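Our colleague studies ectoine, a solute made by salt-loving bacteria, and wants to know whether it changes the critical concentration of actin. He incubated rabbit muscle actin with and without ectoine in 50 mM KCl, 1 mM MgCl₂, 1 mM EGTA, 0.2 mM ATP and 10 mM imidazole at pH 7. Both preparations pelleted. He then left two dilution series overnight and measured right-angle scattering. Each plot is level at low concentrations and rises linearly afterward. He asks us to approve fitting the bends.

A hurried verdict could mistake this for a halophilic actin experiment and send him back to repeat it with PEG. That would yield thresholds for a crowded solution and confound the effect of ectoine.

Crowding is useful when an actin sediments but gives no optical signal, as a haloarchaeal homolog can at low-micromolar concentrations in molar KCl. This is rabbit actin in 50 mM KCl. Its filaments scatter readily, as his rising plots show, so the ordinary analysis should go ahead.

1. Confirm the stock concentration, allowing for the absorbance of ATP. An error here scales both thresholds.
2. Check that the two series shared the same protein preparation, temperature, salt and incubation time, so that ectoine is the only difference.
3. Reread a few tubes later, particularly those near the bend, where assembly is slowest. Stable readings support using the overnight endpoints.
4. Subtract a protein-free blank from each series, with ectoine in the blank wherever it was in the samples. Repeat any reading disturbed by dust or bubbles.
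5. Fit each series to I = b + m·max(0, C − Cc), where I is corrected intensity, C is total actin and Cc is the critical concentration. Include several points on each side of the bend. Let the baseline b and slope m differ between series, because a solute can change optical contrast without changing assembly.
6. Repeat with independently prepared series, and compare the difference in Cc with the variation between repeats.
7. If a second measure is wanted, spin a concentration series and extrapolate pelleted against total actin to zero pellet.

He should report both thresholds as apparent values under the stated conditions. Endpoints do not reveal how quickly filaments grow or shrink, but they answer the question he asked. The fitting is approved with the buffer as it stands.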